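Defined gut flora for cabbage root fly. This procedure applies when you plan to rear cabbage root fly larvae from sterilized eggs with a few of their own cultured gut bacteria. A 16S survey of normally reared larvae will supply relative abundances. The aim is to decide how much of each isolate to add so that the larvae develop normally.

1. Start with ratios from DNA. In the related onion maggot, these support normal survival, while RNA-based ratios are worse than no bacteria.
2. Profile RNA from the same gut pools too, matching lysis and read depth, because such comparisons vary between labs.
3. Test the DNA recipe, adding the RNA recipe at equal dose if it differs.
4. Include natural-community larvae to define normal growth, and germ-free larvae to expose harm.
5. Adopt the mixture that gives natural survival and weight. If none does, change the ratios or strains.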